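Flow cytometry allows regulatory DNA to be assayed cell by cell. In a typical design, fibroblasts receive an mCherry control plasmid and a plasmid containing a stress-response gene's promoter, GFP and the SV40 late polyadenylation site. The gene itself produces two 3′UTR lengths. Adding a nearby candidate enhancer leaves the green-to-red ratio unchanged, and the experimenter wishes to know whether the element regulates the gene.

Fluorescence depends on transcripts being both made and processed. The SV40 site processes nearly all of them, so it conceals an enhancer that improves cleavage at a weak site, even by severalfold. The essential step is to test the gene's own site alongside it.

1. Locate the proximal polyadenylation site from annotation or 3′ end sequencing. Suspect weakness if the short isoform is below roughly 30% in most cell types.
2. Prepare four GFP plasmids with the native promoter: SV40 alone (A), SV40 plus enhancer (B), proximal site alone (C), and proximal site plus enhancer (D). Remove the SV40 site entirely from C and D. Insert only about 100 base pairs, preserving processing elements on both sides, since a complete UTR also affects stability.
3. Deliver equimolar amounts. Gate on live, single, mCherry-positive cells, subtract autofluorescence, and normalize green to red.
4. Calculate B/A for transcription and (D/B)/(C/A) for processing. Always give the net change, D/C, as well, because a lower B raises the processing estimate without any gain in output.
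5. Examine cleavage at the RNA level. Transfect linearized plasmids, treat the RNA with DNase, and reverse transcribe with random primers. Divide the qPCR signal downstream of the site by the signal within GFP. This read-through should be lower in D than in C.
6. Establish that mRNA decay and the transcription start site are unaltered, using actinomycin D and 5′ RACE respectively.
7. Disrupt the enhancer in the genome. Measure total mRNA and resolve isoforms by northern blot or the long-to-total ratio, both at rest and under a stress that activates the enhancer's factors. An isoform switch may occur with little change in total mRNA or protein.

Direct support for this mechanism is limited, and distal sites respond inconsistently, so these checks must decide each case. Until then, report that no transcriptional enhancement was detected and that processing remains untested.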